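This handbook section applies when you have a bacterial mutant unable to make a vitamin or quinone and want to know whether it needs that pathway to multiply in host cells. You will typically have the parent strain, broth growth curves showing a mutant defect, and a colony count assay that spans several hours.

The customary comparison uses washed broth cultures, but even visibly deficient cells can retain enough cofactor to multiply normally elsewhere for hours.

1. Pre-grow both strains in defined medium with cofactor that limits mutant yield but preserves viability, to shrink reserves.
2. Prepare matching cultures with ample cofactor, to reveal medium effects.
3. Assay each with and without add-back, because starvation damage also stops growth.
4. Count from entry through many generations, because plateaus can come late.

A rescuable defect unique to depleted mutants suggests that reserves concealed a need for synthesis.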